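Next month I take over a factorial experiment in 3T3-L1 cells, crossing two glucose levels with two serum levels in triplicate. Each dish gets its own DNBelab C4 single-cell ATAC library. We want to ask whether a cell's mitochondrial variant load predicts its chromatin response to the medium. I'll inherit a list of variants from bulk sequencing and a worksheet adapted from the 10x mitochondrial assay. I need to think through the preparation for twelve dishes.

Every comparison rests on a usable genotype per cell, and extra dishes won't supply that. The worksheet line that matters most is therefore fixation. If I keep the 10x formaldehyde step, these cells will give only around 10–20% mitochondrial fragments on C4. Cold methanol brings that to around 60–70%, with better transcription start site enrichment for the chromatin analysis.

I'll fix each harvest on ice for 10 minutes in 1 mL of chilled absolute methanol. Two spins at 300 × g follow, with 1 mL of cold PBS between them. Next comes a 10-minute lysis on ice in 100 µL of 10 mM Tris-HCl pH 7.5 containing 10 mM NaCl, 3 mM MgCl₂, 1% BSA and 0.1% NP-40. I'll add 1 mL of the NP-40-free version at pH 7.4, then pellet and wash twice at 400 × g. The centrifuge stays at 4°C, for 5 minutes each time.

After a DAPI count in PBS with 1% BSA, I'll start the kit, and later align with nuclear mitochondrial copies masked. I'm rewriting the worksheet with methanol for all twelve dishes.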